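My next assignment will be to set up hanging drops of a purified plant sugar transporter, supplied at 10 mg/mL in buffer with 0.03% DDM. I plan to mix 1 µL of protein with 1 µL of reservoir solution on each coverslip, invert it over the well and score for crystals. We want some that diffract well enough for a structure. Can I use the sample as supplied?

I remember a warning about DDM in hanging droplets, but what exactly does it cover? It belongs to proteomics of microdissected FFPE breast tumour, digested beneath a Teflon chip and loaded onto Evotips. There, adding the detergent shortens the protein and peptide lists. Labs don't all agree, so one starts with detergent-free 25 mM TEAB and verifies the choice on one's own tissue.

Here the goal is a crystal of an intact membrane protein. Nothing will be digested, and peptide identifications play no part in success. The transporter needs detergent around its hydrophobic surface to remain folded and soluble, and 0.03% is about three times DDM's critical micelle concentration in water. Stripping it away would invite aggregation before any crystal could grow. Whatever lies behind the proteomics loss, it gives me no grounds to do that.

So this job needs only ordinary care. I'll spin the sample to clear aggregates, keep its DDM as supplied, and set the drops as planned, sealing each well and storing the trays at a steady temperature.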